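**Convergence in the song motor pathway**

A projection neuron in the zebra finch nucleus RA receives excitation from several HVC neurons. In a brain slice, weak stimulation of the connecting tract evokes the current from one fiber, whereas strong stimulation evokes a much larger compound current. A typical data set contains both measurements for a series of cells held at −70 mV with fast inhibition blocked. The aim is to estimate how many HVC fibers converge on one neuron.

The estimate depends heavily on how the tissue meets the blade. HVC and RA occupy similar mediolateral positions, yet their axons can pass outside a straight parasagittal section. Such a section still responds to stimulation, which conceals the loss.

Prepare the tissue on a 26° incline instead. After a midline cut, secure each hemisphere dorsal side down, most naturally understood as medial face on the incline and dorsal edge lowest. Collect 300 µm slices, choose one with abundant incoming fibers and more than 600 µm of RA, and stimulate about 1 mm dorsally.

Support for this exact tilt is limited. The test of any plane is its maximal evoked current, so compare inclined and flat hemispheres under matching conditions and favor the plane that increases the maximum without enlarging single-fiber responses.

The input count is then the maximal current divided by the age-matched mean single-fiber current. The numerator must not grow when the stimulus is tripled, and the denominator comes from successful trials at 25–75% failures. This calculation assumes that currents add linearly, and it gives a lower bound in any slice.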